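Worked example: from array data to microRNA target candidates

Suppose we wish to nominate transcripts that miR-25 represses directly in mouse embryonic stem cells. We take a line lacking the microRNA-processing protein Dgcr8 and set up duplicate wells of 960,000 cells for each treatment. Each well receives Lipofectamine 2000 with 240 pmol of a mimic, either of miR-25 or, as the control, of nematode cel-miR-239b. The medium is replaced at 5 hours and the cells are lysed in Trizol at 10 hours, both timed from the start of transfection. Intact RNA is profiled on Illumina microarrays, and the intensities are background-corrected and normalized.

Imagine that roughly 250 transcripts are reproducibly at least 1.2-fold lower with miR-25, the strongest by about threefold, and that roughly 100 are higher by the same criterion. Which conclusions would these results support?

I first ask whether these cells have what a mimic experiment needs. The approach was developed in cells with an intact microRNA pathway, and it relies on Argonaute loading and on repression lowering mRNA abundance. Dgcr8 acts upstream, in nuclear processing, so a mature duplex bypasses the defect and the silencing machinery still works. The background actually helps, since endogenous miR-25 and its seed relatives are not already repressing the targets, and there is little competition for Argonaute.

Could the changes mainly be nonspecific? Lipid exposure and duplex load are matched by the control, so their effects should largely cancel, and embryonic stem cells have a weak interferon response. The nematode mimic can repress transcripts through its own seed, but those would appear higher with miR-25. That could explain some of the 100 increases without contaminating the list of decreases much.

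Secondary effects need more thought. To dominate, they would require the mimic to load, a regulator's protein level to fall, and hundreds of downstream mRNAs to change, all within 10 hours. A few short-lived regulators could manage this, but direct mRNA decay has a considerable head start. The excess of decreases over increases, and their modest size, fit mainly primary repression with some downstream response.

I would therefore take the roughly 250 lower transcripts as a sound candidate set, likely to be enriched for direct miR-25 targets. I would prioritize those with 3′ UTR seed matches such as GTGCAAT, and I expect that motif to be concentrated at the downregulated end of the ranking. The 100 higher transcripts are most likely indirect responses or control-mimic targets. Establishing any individual gene as direct still takes something like a site-mutant reporter, and the list will miss purely translational targets, but the experiment supports the nomination it was designed to make.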